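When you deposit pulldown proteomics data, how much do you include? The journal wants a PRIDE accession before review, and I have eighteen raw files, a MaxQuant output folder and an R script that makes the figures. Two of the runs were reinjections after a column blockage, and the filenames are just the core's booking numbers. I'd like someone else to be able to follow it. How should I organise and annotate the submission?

Include all eighteen raw files, the MaxQuant txt folder, mqpar.xml, the searched FASTA and your R script. Upload with the PRIDE Submission Tool. MaxQuant tables normally go in as a partial submission, which still provides an accession and private reviewer access.

Keep the booking filenames so they match the search, and add an SDRF sample table mapping each to its bait, condition, biological replicate and injection. Give reinjections the same sample identifier as their originals, marking which runs were analysed and why.

Add a short README covering software versions, filtering, normalisation, imputation and which table feeds each figure. Before uploading, have a colleague run the script from a fresh copy of the folder, which quickly exposes missing files and hard-coded paths.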